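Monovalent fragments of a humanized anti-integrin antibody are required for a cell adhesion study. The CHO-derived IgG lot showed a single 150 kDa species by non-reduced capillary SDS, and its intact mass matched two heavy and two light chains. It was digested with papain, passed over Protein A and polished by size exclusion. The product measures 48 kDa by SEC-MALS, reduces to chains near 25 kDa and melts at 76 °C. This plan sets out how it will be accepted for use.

Fab is ordinarily accepted on size, gel pattern and stability, an approach whose weakness is that it does not measure chain pairing. That matters when Fd (VH-CH1) and light chain are co-expressed, because some humanized heavy chains escape BiP and are secreted as homodimers that mimic Fab in these assays and on CH1 resin. Such preparations need non-reduced intact LC-MS.

Here, the fragments were cut from IgG already verified as pure and correctly assembled. A full-length heavy-chain homodimer would have appeared near 100 kDa in the starting lot, and papain cleavage leaves each arm's pairing in place. Routine acceptance therefore applies, with no additional pairing tests.

1. SEC-MALS must show one peak near 50 kDa without appreciable aggregate.
2. Gels will be examined for residual IgG, F(ab′)₂, Fc and overdigestion products.
3. Concentration will be calculated from absorbance at 280 nm, divided by the Fab extinction coefficient and path length.
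4. Integrin binding will be confirmed by titration.

Material meeting these criteria will be reported as Fab and used at its measured concentration.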